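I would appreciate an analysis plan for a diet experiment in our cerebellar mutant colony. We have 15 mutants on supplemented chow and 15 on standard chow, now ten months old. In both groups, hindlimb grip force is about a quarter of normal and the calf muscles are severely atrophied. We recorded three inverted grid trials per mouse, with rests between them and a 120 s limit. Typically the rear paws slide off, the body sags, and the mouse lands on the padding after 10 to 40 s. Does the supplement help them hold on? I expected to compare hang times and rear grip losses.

Go ahead with those two measures. The one thing I would check in a cerebellar line is whether the animals are still strong. While they are, hanging by the forelimbs can be a mark of competence, because well-coordinated mice climb freely and ataxic mice keep their hindpaws fixed and pause. Fall times can also bunch near the limit and hide the deficit.

With a quarter of normal hindlimb force and severe atrophy, both of your groups are well past that stage. Their paws slide off on the way to an early fall, which is ordinary grip failure, and their hang times leave plenty of room for improvement.

1. Have a colleague rename the recordings so that the observer cannot tell which chow a mouse received.
2. Time each trial from full inversion to the fall. Make this the primary outcome, and note any trial that reaches 120 s.
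3. Define rear grip loss in advance as both hindpaws sliding off the wire. Record when it first happens and how often it occurs.
4. Average the three latencies for each mouse, and do the same for time to first grip loss. Your sample size is 15 per diet.
5. Calculate each animal's grip loss rate as total losses divided by total seconds hanging, multiplied by 60. Raw counts could penalise a mouse simply for staying up longer.
6. Compare mean latency between diets with Welch's t-test, using log times if they are strongly skewed. Plot every animal and give the effect with its confidence interval. Treat the grip measures as secondary.
7. Report body weights alongside the results, because a diet that changes weight also changes the load being held.

Longer hangs, supported by later and less frequent grip loss, would indicate that the supplement helps. Describe that as improved hanging performance, since this test in such weak animals cannot show that coordination itself has improved.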